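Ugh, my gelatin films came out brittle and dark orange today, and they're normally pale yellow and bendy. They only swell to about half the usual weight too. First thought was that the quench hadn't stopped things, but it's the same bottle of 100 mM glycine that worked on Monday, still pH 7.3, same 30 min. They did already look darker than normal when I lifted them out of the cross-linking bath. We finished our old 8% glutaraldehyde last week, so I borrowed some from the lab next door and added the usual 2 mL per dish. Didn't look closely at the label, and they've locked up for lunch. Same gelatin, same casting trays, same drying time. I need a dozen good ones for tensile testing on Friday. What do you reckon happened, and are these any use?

My bet is that the borrowed glutaraldehyde is 25% or 50%, so your usual 2 mL delivered about three or six times the normal dose. Heavy cross-linking explains the color, brittleness and low swelling together. Since the films darkened before they reached the glycine, your quench is unlikely to be at fault.

Check the label after lunch. To match your old dose, use 0.64 mL of 25% or 0.32 mL of 50% per dish, made up to 2 mL with water in the hood. If it really is 8%, suspect a difference in age or grade, since old stock can polymerize and your previous bottle may have weakened. In that case, try offcuts at a quarter, half and the full dose, and pick whichever matches Monday's color and swelling.

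I wouldn't use these films for Friday. The cross-linking won't wash out, and although glycerol might soften them, they still wouldn't represent your usual material. Keep them for setting up the grips.

Cast a new batch today, about sixteen to allow for breakages, and check one at the corrected dose before committing the rest. Cut the strips while they're slightly damp to avoid edge cracks, and leave time to condition them at your usual humidity, ideally for 48 hours.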